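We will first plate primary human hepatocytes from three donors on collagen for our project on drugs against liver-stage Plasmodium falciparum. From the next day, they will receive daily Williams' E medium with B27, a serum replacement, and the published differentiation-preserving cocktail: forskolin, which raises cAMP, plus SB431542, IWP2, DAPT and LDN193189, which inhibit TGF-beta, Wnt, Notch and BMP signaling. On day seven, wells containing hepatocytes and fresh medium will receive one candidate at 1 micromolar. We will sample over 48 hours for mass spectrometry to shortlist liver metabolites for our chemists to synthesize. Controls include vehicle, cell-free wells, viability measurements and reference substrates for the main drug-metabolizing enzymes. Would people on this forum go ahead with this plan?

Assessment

Hepatocytes on plain collagen lose much of their drug-metabolizing capacity within days, so dosing on day seven would ordinarily be a concern. Your cocktail is there to prevent that decline, however, and the reference substrates will show whether the main enzymes are working in each donor's cells when you need them.

The additives could have effects of their own. Forskolin activates PXR, a receptor that induces CYP3A4, and several small molecules in the medium could compete with your candidate for enzymes. Either effect could change how quickly metabolites form and in what proportions. That would matter if you were predicting clearance or assigning each enzyme its share of the metabolism. But the structures produced depend on where human enzymes attack your molecule, and having more or less of an enzyme generally changes the amounts of the same products. For a synthesis shortlist, that is tolerable, and a badly suppressed major pathway would show up with your reference substrates.

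B27 contains albumin, which can bind a greasy candidate and slow its turnover. Binding is reversible, though, so free drug is replenished as it is consumed, and 48 hours gives products time to accumulate. Even one percent conversion of 1 micromolar yields 10 nanomolar, which is usually within reach of mass spectrometry.

Could your chemists end up making something that never came from liver metabolism of the candidate? The five additives and their metabolites will certainly contribute peaks, but those will also appear in the vehicle wells. Products of simple chemical breakdown will appear in the cell-free wells, and the viability measurements will flag a profile coming from dying cells. A peak that needs both cells and candidate, and develops over your time course, is therefore well supported as a real metabolite.

Yes, I would go ahead as planned. I am fairly confident that these cultures, with three donors and the controls you list, will give your chemists a sound shortlist.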